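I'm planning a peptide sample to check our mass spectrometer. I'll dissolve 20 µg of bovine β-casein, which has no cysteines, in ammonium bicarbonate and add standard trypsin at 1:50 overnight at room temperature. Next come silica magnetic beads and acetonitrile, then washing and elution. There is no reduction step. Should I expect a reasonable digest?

Best answer. Many would query the missing reduction, but without cysteines there are no disulfides to break.

Beads, solvent and a cool overnight digest do resemble a setup where something stands between agent and target. Blocked passage makes a response look weak, as when a porous insert hides lipid transfer between cells, possibly by retaining large carriers. When butanol/acetonitrile aggregates cell protein on silica before digestion, overnight trypsin finds 20–25% fewer proteins than rapid trypsin at 60 °C, despite fewer missed cleavages. The aggregate may keep the enzyme out.

That requires an aggregate to exist while trypsin is working. Your beads and solvent arrive afterwards, so the enzyme meets dissolved, loosely structured casein, and nothing is stranded on beads during digestion. Expect the usual casein peptides. Keep your 1:50 overnight digest, clean it up as planned, and read coverage and missed cleavages normally.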